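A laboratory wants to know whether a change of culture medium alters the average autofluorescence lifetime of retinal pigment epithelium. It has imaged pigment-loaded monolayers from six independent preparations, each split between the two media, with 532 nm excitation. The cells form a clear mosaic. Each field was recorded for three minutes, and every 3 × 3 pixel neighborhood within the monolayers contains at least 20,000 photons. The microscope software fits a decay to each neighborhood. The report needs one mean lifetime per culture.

The usual pixel-kernel analysis suits this experiment.

Kernel fits need more care in dim retinal recordings, where a histogram may hold only a few hundred photons. Summing each cell's photons before fitting then tends to give longer lifetimes, possibly because the slow tail is better sampled. Laboratories differ on that offset, so anyone with dim data should check it by running both analyses. Here, however, every kernel holds at least 20,000 photons, and the two approaches converge when photons are ample. The question also concerns whole cultures, so outlining individual cells would add little.

Proceed as follows.

1. Load the measured instrument response, and choose one fitting window and one treatment of background for all recordings.
2. Exclude debris and gaps in the monolayer, using the same rule for both media.
3. Fit two exponentials to each 3 × 3 kernel by maximum likelihood. Keep the kernel size and estimator fixed throughout.
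4. Inspect the residuals for systematic structure, and confirm that reduced χ² is near 1.
5. Calculate the mean lifetime at each pixel as τm = a₁τ₁ + a₂τ₂, where τ₁ and τ₂ are the fitted lifetimes and the amplitude fractions a₁ and a₂ sum to one.
6. Average τm over each field, and then average the fields belonging to each culture.
7. Within each preparation, subtract the value in the original medium from the value in the new medium. Report the mean of these six differences with its confidence interval.

The sample size is six because the preparations are the independent units. State the kernel size, estimator and typical photon count alongside the result, and read it in the ordinary way, as an estimate of how much the medium changes the average lifetime.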